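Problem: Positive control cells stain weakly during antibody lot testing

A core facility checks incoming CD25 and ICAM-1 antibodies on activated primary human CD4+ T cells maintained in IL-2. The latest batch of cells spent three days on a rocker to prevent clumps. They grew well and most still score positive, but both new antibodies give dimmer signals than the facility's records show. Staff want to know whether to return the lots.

Surface CD25 and ICAM-1 levels are not fixed once a T cell has been activated. Days of gentle agitation can bring both down, even while cells multiply in added IL-2. Comparing these cells with records from stationary cultures could therefore condemn good antibodies.

1. Test old and new lots on the same cells. Equally weak staining points away from the new lots.
2. Activate a fresh batch and divide it between identical rocked and stationary plates, matching volume and density.
3. Stain with a trusted lot at division, at about 48 hours and on the usual testing day. Record intensity over all live single cells, because percent positive can conceal dimming.
4. Work out log2(rocked intensity / stationary intensity) for each donor and marker. Expect values below zero.
5. Verify that rocking reduced clumps without harming viability.

If rocked cells are dimmer, set separate acceptance ranges or use stationary cells. Do not conclude that lost contact alone caused the change. Its size is not established and reports are inconsistent, so run this check before revising any limits.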